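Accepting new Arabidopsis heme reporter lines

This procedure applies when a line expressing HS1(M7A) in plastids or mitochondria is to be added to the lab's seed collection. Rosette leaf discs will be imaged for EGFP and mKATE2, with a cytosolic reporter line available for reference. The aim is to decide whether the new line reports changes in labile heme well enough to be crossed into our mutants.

Never reject a line on a hemin soak alone. In Nicotiana benthamiana discs, 0.5 mM hemin without surfactant draws no detectable response from functional HS1(M7A), cytosol included. Findings differ from lab to lab, and that result does not predict Arabidopsis, so steps 5 and 6 test hemin here.

1. Cut discs from leaves of the same age on several plants, so that development is not confused with treatment.

2. Incubate sets in 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 hours in darkness, beside a Tris-only set. This is the most informative treatment. The plant converts ALA to heme, and labile heme rises in Arabidopsis leaf plastids and mitochondria.

3. Incubate further sets in 125, 250 and 500 µM gabaculine in PBS for 24 hours, beside a PBS-only set. Gabaculine restricts ALA synthesis and so lowers heme. Its effect in these Arabidopsis organelles is slight, so a weak shift does not disqualify a line.

4. Rinse, image away from the damaged rim at fixed settings, and divide EGFP by mKATE2. Heme quenches only EGFP, so ALA lowers this ratio and gabaculine raises it.

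5. In parallel, hold age-matched discs of the cytosolic line in 0.5 mM hemin, 1 mM ALA or each vehicle for 24 hours in darkness. Dip another set briefly in hemin, because pigment on the surface absorbs light and can distort the ratio. Rinse and image as above.

6. Approve hemin as a control for this tissue only if the soak reproducibly gives a lower ratio than both vehicle and dip. A response to ALA alone means you should use ALA and gabaculine, though it does not explain hemin's failure. If neither acts, repair the assay before judging any line.

7. Accept lines whose ratio consistently falls with ALA relative to Tris, and record their gabaculine response with the seed stock.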